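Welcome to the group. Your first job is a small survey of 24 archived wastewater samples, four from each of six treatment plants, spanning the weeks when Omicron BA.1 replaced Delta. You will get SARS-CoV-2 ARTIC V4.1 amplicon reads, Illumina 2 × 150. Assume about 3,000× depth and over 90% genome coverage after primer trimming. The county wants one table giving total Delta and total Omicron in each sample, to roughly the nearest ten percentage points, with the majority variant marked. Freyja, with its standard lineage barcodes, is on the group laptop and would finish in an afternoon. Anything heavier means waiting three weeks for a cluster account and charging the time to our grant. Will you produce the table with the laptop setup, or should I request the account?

The main question is whether a heavier method could extract anything that this table needs. Freyja estimates mixtures from the frequencies of lineage-defining mutations. Very fine lineage divisions make that estimate unstable because close relatives share most markers, while very coarse divisions can hide the change of interest. Total Delta against total Omicron avoids both problems: the groups differ at dozens of sites, and confusion among sublineages largely disappears when they are summed.

Amplicon dropout could bias the proportions, since BA.1 mutations disrupted some earlier ARTIC primers. However, V4.1 added primers to address this, and coverage above 90% leaves many informative sites across the genome. Short reads cannot link distant mutations, but linkage is unnecessary for these totals. Recombinants are unlikely to be common enough to move a result by ten points, and the standard barcodes include both variants.

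At 3,000× depth, read sampling error at a site with 50% frequency is about one percentage point. Archived wastewater may contain few intact genomes, so the true uncertainty could be larger, but broad coverage argues against severe template shortage, and more computing could not restore molecules that were never sampled. A nearly even mixture would likewise leave the majority uncertain with any software. Finally, 24 small viral datasets are well within a laptop's capacity, so three weeks of waiting and a grant charge would buy no expected improvement at the requested precision.

The table will be produced with Freyja on the laptop, summing sublineages into Delta and Omicron and rounding to the nearest ten points, with the majority marked as uncertain wherever the split is close to even. Confidence in this choice is high, and the account need not be requested.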